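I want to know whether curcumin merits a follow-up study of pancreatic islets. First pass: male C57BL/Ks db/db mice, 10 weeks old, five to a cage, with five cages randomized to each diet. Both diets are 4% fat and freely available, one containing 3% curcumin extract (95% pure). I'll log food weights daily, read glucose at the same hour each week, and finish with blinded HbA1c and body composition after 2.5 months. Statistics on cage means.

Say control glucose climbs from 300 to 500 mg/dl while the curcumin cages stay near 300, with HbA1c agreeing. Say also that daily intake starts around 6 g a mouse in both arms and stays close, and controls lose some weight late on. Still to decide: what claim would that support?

Let's follow one mouse through the day. At ten weeks he is hungry, insulin resistant and already diabetic, and on the Ks background his beta cells are heading toward failure. Then his food turns yellow and tastes different. If he eats less, he has less glucose to dispose of, and we could mistake dietary restriction for drug action.

How much less would he have to eat? To hold him 200 mg/dl below controls, we'd expect to need substantial, sustained restriction, which daily weighing should reveal. Instead, both arms start near 6 g and stay close. He could crumble food into the bedding, but spillage would have to match the missing intake for ten weeks, which is unlikely. Even if the extract simply dilutes the diet, he loses only about 3% of his calories. Aversion is therefore a poor explanation here.

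Next we pick him up for his weekly reading. Handling raises his glucose, and a different meal schedule could put him at a different point after feeding. But his red cells have been accumulating glycation around the clock for weeks. With HbA1c agreeing, the gap is very unlikely to belong just to that hour.

Meanwhile, his control counterpart is losing more and more glucose in urine and eventually drawing on his own tissues. Late weight loss despite continued eating fits advancing diabetes in this strain, so a heavier treated mouse would fit the protection we're seeing.

We can claim that 3% dietary curcumin extract prevented the worsening of hyperglycemia in male db/db mice over 2.5 months, at similar measured food intake. They remain diabetic at 300 mg/dl, and the dose is high, roughly 170 mg of curcumin per mouse daily. That merits the islet study, where insulin measurements, beta-cell mass and an insulin sensitivity test can help us distinguish direct islet protection from a lighter workload.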